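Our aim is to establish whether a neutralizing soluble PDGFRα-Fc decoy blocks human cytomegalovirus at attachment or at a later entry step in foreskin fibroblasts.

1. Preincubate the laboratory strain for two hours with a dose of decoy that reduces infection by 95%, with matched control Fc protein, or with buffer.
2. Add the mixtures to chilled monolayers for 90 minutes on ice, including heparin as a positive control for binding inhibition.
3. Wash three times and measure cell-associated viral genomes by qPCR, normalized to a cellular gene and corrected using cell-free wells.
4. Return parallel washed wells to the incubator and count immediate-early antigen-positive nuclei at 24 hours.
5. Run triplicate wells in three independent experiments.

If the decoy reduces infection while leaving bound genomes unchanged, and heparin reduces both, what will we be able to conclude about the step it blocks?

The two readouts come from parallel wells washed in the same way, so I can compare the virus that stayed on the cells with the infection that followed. Yet one set is measured cold, while the other becomes infected only after warming. Does binding on ice represent all of attachment? Cytomegalovirus first tethers to heparan sulfate and then engages protein receptors more firmly, and the cold may capture mostly the first stage. A soluble receptor could well spare tethering while preventing the firmer hold. The outcome would be equal genomes on ice and fewer infected cells, just as with a fusion block. Heparin cannot separate these possibilities, because it competes with tethering itself.

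So I would write that binding on ice was not reduced and that stable attachment at 37°C was not tested. We could not yet call the block post-attachment.

I would add an arm in which the pretreated virus binds at 37°C, then wash and measure total cell-associated virus without stripping the surface. Penetration needs its own score, using separate capsid and envelope labels. Reduced warm binding would point to an attachment defect, whereas normal binding with fewer capsids free of envelope would support a later block. Both effects could occur together.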